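When you replace sodium with potassium to make a "sodium-free" control for an ion pump, the substitute salt can itself change the signal. In flash photolysis of the light-driven sodium pump KR2, purified in detergent at pH 7.2, the late, red-shifted photocycle intermediate called O is barely visible in 1 mM NaCl, but gives a small absorption signal when 110 mM KCl is also present. KR2 also appears to pump potassium weakly. A KCl buffer therefore cannot be assumed to be an inert baseline, and assigning whatever remains in it to residual sodium or protons may credit the wrong ion.

The likely reason for the extra signal is that potassium acts as a weak substrate, although the added salt could instead strengthen a faint sodium-dependent signal. Either way, compare the potassium buffer against a potassium-free buffer with the same residual sodium and pH. A pair that works is 1 mM NaCl in 50 mM Tris-HCl at pH 7.2, with and without 110 mM KCl. This is a partial fix: it shows how much of the signal depends on adding KCl, without identifying why.

Results differ between labs, so check the effect in your own preparation. Compare O amplitude in KCl with that in an equal concentration of the chloride salt of N-methyl-D-glucamine (NMG), a bulky, non-transported cation, keeping sodium, pH, protein concentration and flash energy the same. A reproducible excess in KCl would point to a cation-specific effect.

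Do not read O amplitude as a measure of transport. At 1 mM sodium, raising the pH from 7.2 to 9.0 partly restores the O signal in purified KR2, while flash-induced currents in cells keep much the same shape. A missing O signal cannot identify the transported ion, so it does not demonstrate proton pumping. A workable way to test transport is whole-cell voltage clamp, varying the intracellular solution that supplies this outward pump and replacing sodium with NMG. Use a membrane-targeted version such as eKR2, because unmodified KR2 gives negligible currents in mammalian cells.

The O signal in KCl isn't established in membranes, at other salt concentrations or pH values, or in homologues and mutants, but that does not make potassium inert there. A simple potassium swap is still reasonable for showing that a large signal depends on sodium. When your conclusion rests on the small signal left over, treat potassium as a possible substrate by default, include the potassium-free buffer with matched sodium, and base claims about the pumped ion on transport measurements.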